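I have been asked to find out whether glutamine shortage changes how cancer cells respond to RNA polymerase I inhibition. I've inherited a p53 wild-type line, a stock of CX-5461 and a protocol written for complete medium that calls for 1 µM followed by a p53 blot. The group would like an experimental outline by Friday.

What would a flat blot tell me? I'd be tempted to say that hungry cells can't make the uL5 and uL18 needed to restrain MDM2. But their synthesis carries on without glutamine, while 1 µM can fail to bring pre-rRNA down at all. I could end up describing a broken response to a stress I never applied.

So my first job is to find a working dose in the deprived cells. I'll allow 16 hours with or without 4 mM glutamine, followed by 8 hours of vehicle or 1, 2.5, 5 or 10 µM. Every condition gets a p53 blot and RT-qPCR for the 5′ external transcribed spacer, each scaled to its own medium's vehicle.

I want the smallest dose that moves both. It may be about 10 µM, though the evidence is narrow and my line could differ. If both stay put, I'll suspect dosing. Only a pre-rRNA drop without p53 sends me downstream.

Afterwards I'll verify transcription with nascent labelling, and check γH2AX and uL5/uL18 knockdown, since topoisomerase II effects could also raise p53.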